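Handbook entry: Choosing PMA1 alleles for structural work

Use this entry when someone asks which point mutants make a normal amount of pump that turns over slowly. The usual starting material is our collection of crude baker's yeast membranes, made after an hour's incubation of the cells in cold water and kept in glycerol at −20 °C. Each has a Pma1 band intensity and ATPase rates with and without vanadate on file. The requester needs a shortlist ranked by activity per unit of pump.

The usual approach divides vanadate-sensitive activity by band intensity, but in these samples that activity may contain no measurable Pma1. Glucose starvation in water costs roughly 80% of pump activity, and frozen storage about halves the rest, even with glycerol. Inactive protein still stains, and other ATPases still respond to vanadate, so the shortlist could simply rank background.

1. Regrow the strains, harvest without starvation, and assay on the day of preparation. This matters most, because no calculation recovers a lost signal. Reserve gel and protein samples before freezing anything.

2. Run uninhibited, 400 µM vanadate and 40 µM oligomycin wells in replicate. Azide, nitrate and molybdate do not remove all background. Include fresh, unstarved wild type to show that the assay works.

3. Calculate Pma1 = (total − vanadate rate) − (total − oligomycin rate). The second term removes transporter activity sensitive to both inhibitors, so the formula fails with oligomycin-resistant transporter variants.

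4. Predict nmol phosphate as specific activity × mg protein × minutes. At 30 °C, 10 µg of fresh wild-type membranes should yield roughly 80 nmol in 60 minutes. Use 0–100 nmol standards, with several below 10 for weak alleles.

5. Pilot any archived tube before relying on it. If its corrected rate lies within replicate scatter, record "undetectable" and remake it. Incubating longer also raises background.

6. Divide the fresh, corrected rates by band intensity and rank the alleles, since differences can now be attributed to the pump.

Starved, thawed membranes suit a different job, measuring overexpressed ABC transporters. Subtract identically handled empty-vector membranes and match storage times, because transporters decay too.

These approximate losses rest on one lineage's crude membranes, kept at −20 °C and assayed at pH 7.5. Purification, −80 °C storage or assay near pH 6 may leave more activity, so test one preparation before and after freezing.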